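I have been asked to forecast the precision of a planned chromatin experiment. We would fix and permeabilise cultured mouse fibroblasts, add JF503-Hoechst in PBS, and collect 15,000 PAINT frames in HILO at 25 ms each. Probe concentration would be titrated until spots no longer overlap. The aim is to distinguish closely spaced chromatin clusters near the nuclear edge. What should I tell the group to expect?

With so much DNA, crowded spots are the natural fear, but the titration deals with that. What bothers me more is that one condition is there by habit. A method that generates its own on and off signal will run in almost any mild solution, and it is easy to slide from that to thinking that all solutions are equal. Emission can depend on a dye's surroundings, and precision goes roughly as the inverse square root of the photon count.

Our habit is PBS. If it holds the signal down, neighbouring clusters will blur together, and I might report as one domain what is really two.

I know that in fixed E. coli this probe gives about 18 nm in PBS and 12 nm in Tris with cysteamine (MEA). My instinct would be to avoid a thiol, yet binding times there barely change. The explanation is unproven, and a thick nucleus has more background, so I can promise neither number. I will say that I suspect PBS will fall short of our best.

To settle it, I will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted last to pH 8.0. I will image the same nuclei in each buffer at identical settings, with three washes between, and compare photons per frame and nearest-neighbour precision before merging localisations. If both improve and events don't shorten, we will use Tris–MEA.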